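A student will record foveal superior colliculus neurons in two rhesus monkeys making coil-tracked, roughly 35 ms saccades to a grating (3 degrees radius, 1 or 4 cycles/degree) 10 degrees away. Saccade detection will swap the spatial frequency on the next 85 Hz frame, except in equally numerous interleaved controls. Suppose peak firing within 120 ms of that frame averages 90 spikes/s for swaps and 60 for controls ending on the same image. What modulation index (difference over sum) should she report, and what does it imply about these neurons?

The signal begins as a grating whose nearest edge is 7 degrees from fixation, outside a foveal receptive field. The saccade carries it onto that field, and the final image is the same in both conditions. Neither spatial frequency preference nor local adaptation before the saccade should therefore separate the responses.

The swap could conceivably alter the movement and hence the retinal input. However, visual signals need roughly 40 ms or more to reach the colliculus, longer than the entire saccade, so the swap cannot redirect it. Small landing errors leave the fovea well inside a grating 6 degrees wide. Changes in drift or corrective saccades would need further time to develop and feed back visually, making them unlikely to raise the initial burst by half. The coil records allow a direct check.

The swap could also act as an ordinary foveal transient if it arrived after landing. The next frame comes within about 12 ms, so with detection in roughly the first half of the saccade, it falls in flight. The image is then sweeping rapidly across the retina, and both conditions deliver an abrupt onset of the same grating on landing. The 120 ms window should capture that response comparably in each.

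She should report (90 − 60)/(90 + 60) = 0.20, corresponding to 50% higher peak firing on swap trials. These neurons are sensitive to a change across the saccade: their foveal response depends on what the target looked like beforehand. The index does not establish whether that comparison arises in the colliculus or is inherited.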